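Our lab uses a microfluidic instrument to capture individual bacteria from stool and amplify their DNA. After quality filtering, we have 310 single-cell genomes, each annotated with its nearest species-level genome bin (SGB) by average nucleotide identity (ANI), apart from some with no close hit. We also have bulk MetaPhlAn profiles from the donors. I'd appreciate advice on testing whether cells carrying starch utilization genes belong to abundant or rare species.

MetaPhlAn counts an organism under the SGB whose markers it detects, which need not be the SGB nearest by ANI. The difference can affect a complete bin, even when both analyses share a database, making an abundant starch user appear missing.

Start with provisional FastANI labels from the profiles' release, requiring over 94% identity and over 30% of query fragments aligned. Then turn each of the 310 assemblies, including confident matches, into its own simulated library. ART at tenfold coverage and your bulk read length will do. Run these through the identical MetaPhlAn version, database and settings.

Compare each dominant call with its ANI label. Retain matches, rename a bin when its members consistently receive the same alternative, and resolve mixed bins cell by cell. Genomes without an acceptable ANI hit take the profiler's label, or are omitted if it gives none. Log both labels and the outcome, joining on the full printed identifier.

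Single-cell assemblies are often incomplete, so no call may simply reflect missing markers. Leave those abundances unknown. Several strong calls warrant checking for contamination or ambiguous markers.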